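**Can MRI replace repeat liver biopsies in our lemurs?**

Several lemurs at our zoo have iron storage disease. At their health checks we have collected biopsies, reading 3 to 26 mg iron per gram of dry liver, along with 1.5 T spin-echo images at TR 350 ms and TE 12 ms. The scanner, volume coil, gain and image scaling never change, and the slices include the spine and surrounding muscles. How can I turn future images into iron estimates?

**Best answer**

Most people would begin by dividing liver brightness by muscle brightness to remove scanner scaling. With an unchanging setup, however, there is little to remove, and the quotient picks up whatever varies in the muscle. At short TR and iron under about 34 mg/g, you can end up less precise. Start with the liver by itself.

1. On a central slice, draw a region of about 10 × 10 mm in uniform liver, clear of vessels and artifacts. Call its mean intensity S. Record a matching paraspinal muscle region for comparison.
2. Fit ln(biopsy iron) = a + b × S, without transforming S. Passing–Bablok regression will do if each lemur appears once. For repeat visits, use a mixed model with a random animal effect and signal-dependent residual variance. The slope should be negative.
3. Estimate iron from a new image as exp(a + b × S).
4. Repeat the fit with liver/muscle in place of S. Compare residual scatter over the concentrations you care about, and keep muscle only if it reduces error. Rank correlations cannot settle this, since two measures can order animals identically yet differ in precision.
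5. Remove all of one lemur's records, refit, and predict its biopsies. Do this for every animal and plot the percentage differences.
6. Scan a phantom regularly to catch drift.

The equation stops being valid if the scanner, coil, gain or scaling changes. You would then need a reference or relaxometry, and even ratios may not transfer between machines. Muscle also offers a slight advantage at TR 1200 ms, which, with TE 12 ms, is the timing to try for much heavier loading.

This advice rests on thin evidence from minipigs, so step 5 is your test of whether it holds in lemurs. Fibrotic livers and surface coils need their own validation.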